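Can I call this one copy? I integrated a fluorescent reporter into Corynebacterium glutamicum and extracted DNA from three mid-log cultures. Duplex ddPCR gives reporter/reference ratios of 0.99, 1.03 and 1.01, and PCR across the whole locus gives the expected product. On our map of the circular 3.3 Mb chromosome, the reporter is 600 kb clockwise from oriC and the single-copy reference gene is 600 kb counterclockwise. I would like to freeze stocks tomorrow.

Best answer: Yes. These ratios mislead when one target lies closer to the replication origin than the other, because partly replicated chromosomes carry extra copies of early loci. Even in a very slow grower, one insert near the origin can read around 1.5 against a terminus gene. That arrangement calls for a reference beside the insert and a wild-type control.

Your targets, however, are equally far from oriC. The two forks reach them at about the same time, so little bias is expected. Read the ratio directly as one copy and freeze your stocks.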